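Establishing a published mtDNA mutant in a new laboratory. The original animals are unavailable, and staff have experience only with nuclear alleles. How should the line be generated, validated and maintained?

Assuming this is a mouse, I would recreate the mutation by mitochondrial base editing in zygotes through an experienced transgenic facility, since standard CRISPR does not work on mtDNA. First ask the authors and repositories about frozen embryos, oocytes or mutant cells. Embryos are the quickest route and preserve the original haplotype, but sperm cannot recover the line.

Before editing, sequence the mtDNA of your donor females and choose the closest match to the original mutant or its parent stock, because backcrossing to males cannot correct it later. An otherwise harmless variant can decide the phenotype. In Drosophila, CoI T300I is lethal at 29°C with leucine at CoIII residue 109 but essentially healthy with the more common proline. How often this happens elsewhere is unknown, but matching is a cheap precaution.

DdCBE suits C-to-T changes, particularly after a T, while TALED editors make A-to-G changes but are less established in animals. Screen several pairs in mouse cells for efficiency and bystander edits, then inject the best as mRNA. Deletions and other substitutions generally require transferring mitochondria from a mutant cell line into zygotes or female embryonic stem cells. Match the published substrain, remembering that C57BL/6J lacks functional Nnt, and allow about a year to reach cohorts.

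Measure heteroplasmy, the proportion of mutant mtDNA, by amplicon deep sequencing of ear biopsies taken at a fixed age. Sequence the whole mtDNA of prospective breeders from long-range PCR products, which helps exclude nuclear copies. Keep at least two independent maternal lines and phenotype from F2 onwards, because founders are mosaic and may carry nuclear off-target edits. Confirm the published biochemical defect before planning large cohorts, and measure heteroplasmy in the affected tissue, which can differ from the ear.

The main adjustment for staff is that only females transmit the mutation and every pup needs a percentage recorded, because littermates can differ widely. Mate carrier females to wild-type males each generation, and choose several young mothers with moderately high loads, since very high loads may impair breeding or transmit poorly. Use a wild-type maternal line from the same donor stock as the control, plus low-load littermates where available.

Freeze embryos from several good females early, as the mutation can dwindle over generations. If the phenotype fails to appear, check tissue load and age against the paper first, then the nuclear and mtDNA backgrounds.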